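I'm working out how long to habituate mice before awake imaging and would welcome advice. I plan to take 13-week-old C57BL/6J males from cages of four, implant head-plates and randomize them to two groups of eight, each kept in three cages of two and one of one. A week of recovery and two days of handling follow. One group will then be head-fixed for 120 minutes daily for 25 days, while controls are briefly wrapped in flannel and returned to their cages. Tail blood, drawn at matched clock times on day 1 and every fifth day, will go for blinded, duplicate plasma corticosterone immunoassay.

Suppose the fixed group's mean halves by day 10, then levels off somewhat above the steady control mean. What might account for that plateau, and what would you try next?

I first ask what separates the groups when blood is drawn. Surgery, clock time and repeated bleeding are shared, and steady controls argue against recovery or assay drift explaining the fall. Single housing could affect corticosterone, but it is balanced and involves only one mouse per group. I do count seven mice in those cages, though, so the allocation needs correcting.

What doesn't cancel is two hours away from the cage, with exertion and no food or water. These could sustain a modest elevation even once fixation is familiar. They also accompany real imaging, so they affect my explanation more than the practical decision.

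I'd also consider sampling delay, since corticosterone rises within minutes of disturbance. Bleeding both groups within roughly two or three minutes of approaching them should keep that small.

My reading is substantial but incomplete habituation, with a residual response to the session itself. I'd provisionally habituate for about ten days, since further identical sessions seem to add little. Next I'd add unfixed controls spending 120 minutes in the apparatus, and compare pre-session, early and end-of-session samples on separate days. That would distinguish fixation from its setting, and a smaller peak from faster recovery or a raised baseline.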